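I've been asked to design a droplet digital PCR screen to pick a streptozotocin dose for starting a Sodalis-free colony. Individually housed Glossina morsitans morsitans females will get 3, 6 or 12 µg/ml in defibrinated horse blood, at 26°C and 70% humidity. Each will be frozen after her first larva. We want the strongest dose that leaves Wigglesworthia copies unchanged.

Counting copies more precisely won't protect this colony. All three doses atrophy the ovaries and end deposition after cycle one while Wigglesworthia density stays normal. Freezing mothers after one larva would hide the failure from me, too.

I need them alive through at least cycle two, so I can compare larvae per surviving female with untreated controls. I also need a lower dose, since continuous feeding at 0.5 µg/ml preserves fecundity and gives Sodalis-free young. I'll put that in every meal and move the clearance testing to the offspring.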